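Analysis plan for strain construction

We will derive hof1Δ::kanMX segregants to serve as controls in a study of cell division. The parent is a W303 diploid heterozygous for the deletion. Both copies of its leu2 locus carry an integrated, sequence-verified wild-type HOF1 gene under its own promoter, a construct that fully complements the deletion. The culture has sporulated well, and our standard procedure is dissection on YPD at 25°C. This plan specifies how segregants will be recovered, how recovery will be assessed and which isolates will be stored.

The choice of plate depends on whether any spore will lack Hof1 function. W303 spores without it die on YPD at 25°C, although most grow on synthetic glucose medium, so such strains should be dissected and maintained on synthetic complete plates. Here, both homologues carry the complementing gene at leu2. Every spore will inherit working HOF1, whichever allele it receives at the native locus, and we will therefore follow the standard YPD procedure.

1. We will digest the ascus walls as usual and dissect about twenty tetrads onto nonselective YPD, recording the position of each spore.

2. We will incubate the plates at 25°C and inspect them daily from the second day. Once colonies are large enough to transfer, we will photograph the plates and record the number of survivors per tetrad.

3. We will replica plate onto YPD containing G418 to score the deletion, and determine mating types with tester strains. Complete tetrads should contain two resistant and two sensitive colonies.

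4. We will calculate recovery as the number of resistant colonies divided by the number of sensitive colonies. We expect a value near one, with similar colony sizes in both classes.

5. We will include incomplete tetrads in that count. Occasional deaths unrelated to the marker will be treated as ordinary spore loss. A consistent shortage of resistant colonies would prompt us to recheck the parent's genotype.

6. We will select candidates from complete tetrads and confirm both the native deletion and the integrated copy by PCR, using primers specific to each locus.

7. We will grow at least three independent confirmed segregants in liquid YPD and store them in 15% glycerol at −80°C.

The strain records will give the medium, temperature and recovery ratio, and will identify these isolates as complemented. Their growth will not be used to infer how an uncomplemented deletion behaves.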